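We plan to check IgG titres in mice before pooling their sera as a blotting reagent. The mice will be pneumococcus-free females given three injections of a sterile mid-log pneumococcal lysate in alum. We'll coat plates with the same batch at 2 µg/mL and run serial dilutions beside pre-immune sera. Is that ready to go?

With any whole-cell coating, I ask whether it matches what the immune system encountered, since cells grown another way may lack some of the targets. That matters in nasal carriage, where pneumococci live as biofilms. Probably for this reason, carriage sera react more strongly with biofilm lysate from a good former, and broth lysate alone can give a misleading null.

The trouble requires a mismatch, though, and you have none. Your mice won't be colonized, and their pneumococcal antigens will come from the very batch that coats the wells. Broth lysate is exactly what you want to measure their response against. Coat overnight at 4°C and titrate as planned.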